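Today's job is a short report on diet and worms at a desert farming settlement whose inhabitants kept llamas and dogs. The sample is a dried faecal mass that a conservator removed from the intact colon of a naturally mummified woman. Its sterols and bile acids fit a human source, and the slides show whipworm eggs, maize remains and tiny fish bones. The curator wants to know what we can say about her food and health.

The sample came from inside her intact colon, which settles who produced it. Had it been lying loose in a settlement with dogs, I would want host DNA first, since human-looking lipids can occur in specimens dominated by dog DNA. Here no dog could have left it, so sequencing for that purpose would spend material needlessly. I will report it as hers and note that the lipids agree. The maize and fish represent her last meals, and the eggs support a whipworm infection.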